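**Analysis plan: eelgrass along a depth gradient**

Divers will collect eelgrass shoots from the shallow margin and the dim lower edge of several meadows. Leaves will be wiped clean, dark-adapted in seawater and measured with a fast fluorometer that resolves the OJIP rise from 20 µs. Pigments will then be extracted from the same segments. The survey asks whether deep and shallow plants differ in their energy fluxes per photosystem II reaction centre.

Light at depth may change how readily neighbouring photosystems share excitation. Such connectivity slows the first part of the fluorescence rise, which the usual JIP-test reads as weaker trapping. An apparent depth effect could thus be false or point the wrong way.

For every leaf, we will proceed as follows.

1. We will record F50, F100 and F300 at those times in microseconds, FJ at 2 ms and maximal fluorescence Fm, and derive the usual ABS/RC, TR/RC, ET/RC and DI/RC with F50 as the starting level.
2. We will find VJ = (FJ − F50)/(Fm − F50), W = (F100 − F50)/(FJ − F50) and WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
3. We will estimate curvature as C = (WE − W)/[VJ × W × (1 − WE)], rechecking traces that give negative or implausible values.
4. We will multiply the leaf's four fluxes by its own 1 + C.

Depth effects on connectivity, p = C/(C + VJ), and on both original and corrected fluxes will be tested with meadow as a block. Conclusions that differ between versions will be flagged as model-dependent. The correction draws on limited work in land plants, so we will compare both versions with the chlorophyll measurements.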